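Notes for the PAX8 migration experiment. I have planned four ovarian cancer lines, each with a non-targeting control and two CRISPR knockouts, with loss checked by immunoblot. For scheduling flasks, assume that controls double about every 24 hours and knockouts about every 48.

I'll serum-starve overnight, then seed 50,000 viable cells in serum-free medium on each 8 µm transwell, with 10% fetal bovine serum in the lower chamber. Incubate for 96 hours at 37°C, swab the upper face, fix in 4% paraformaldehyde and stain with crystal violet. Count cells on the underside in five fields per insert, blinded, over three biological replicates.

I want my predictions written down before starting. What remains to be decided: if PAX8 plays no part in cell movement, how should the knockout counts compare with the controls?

Let's follow one cell. It lands on the membrane after a night without serum, attaches within a few hours and senses serum coming through the pores. It may cross during the first day. It is then sitting in 10% serum with three days to spare, so it re-enters the cycle and divides. Its daughters stay underneath, and we count each as though it had migrated.

Its neighbours on top don't stay starved either. Serum diffuses through the membrane, weakening the gradient and letting them divide too, which supplies more cells to cross later. Overnight starvation only delays all this.

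Now we put in our doubling times. Over 96 hours, controls could expand 16-fold and knockouts fourfold, a fourfold gap with identical movement. If we allow a day for recovery, we get eightfold against about 2.8-fold, still nearly a threefold gap. Even two days of growth gives a twofold gap. That is as large as a convincing migration defect, and seeding equal viable numbers does nothing to prevent it. Any extra knockout death would widen it, although we don't need death to explain it.

Could crowding rescue the comparison? On a typical 24-well insert of about 0.33 square centimetres, 50,000 cells already approach confluence, and the underside may fill too. That could compress the difference, but our counts would then reflect available space.

So, if PAX8 has no role in movement, we should still predict clearly fewer knockout cells, roughly a quarter to a half of control counts, or closer if the controls saturate. To test movement, we should shorten the assay to about 6 to 16 hours and measure cell number in parallel wells under matching conditions. If a line needs longer, we can block division with a mitomycin C dose checked for viability in both genotypes, or track individual cells by time-lapse.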